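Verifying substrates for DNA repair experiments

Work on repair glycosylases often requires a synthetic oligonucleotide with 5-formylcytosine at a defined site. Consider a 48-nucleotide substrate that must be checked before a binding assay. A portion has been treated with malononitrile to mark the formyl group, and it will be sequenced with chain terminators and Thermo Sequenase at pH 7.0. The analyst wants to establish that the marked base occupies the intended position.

The natural first move is to enrich the reaction in dATP, because the adduct appears as T in conversion sequencing. This increases truncation. At neutral pH, A and G compete for the position opposite the adduct, and the polymerase pauses once it has added A. Read-through improves when the competition is tilted towards G. As a rough estimate, moving from fourfold excess dATP to fourfold excess dGTP cuts A insertion from over four fifths to about a third.

The essential ingredient is therefore a nucleotide pool of 37.5 µM dATP and 150 µM dGTP, alongside 75 µM each of dCTP and dTTP. Use it in six 10 µL reactions, each with 2 U enzyme, 3 pmol primer and 4 pmol template.

| Tube | Terminator |
|---|---|
| 1 | 1.125 µM ddATP |
| 2 | 4.5 µM ddGTP |
| 3 | 2.25 µM ddCTP |
| 4 | 3 µM ddTTP |
| 5 | 112.5 µM 3,7-dideaza-ddATP |
| 6 | None |

The adduct is copied slowly, so hold the tubes at 60 °C for two hours before electrophoresis.

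Lanes 1 to 4 supply the surrounding sequence, but partial termination in lane 2 can disguise the adduct as C. Identification requires a strong band in lane 5 beyond any in lane 6. The analogue, which may have to be specially made, selects the adduct over T when protonated, so maintain pH 7.0. Bands at template T positions call for less analogue.

Persistent heavy stalling in lane 6 calls for a still lower dATP:dGTP ratio, with each standard terminator adjusted in proportion to its dNTP. Track the balance of stalled and complete strands, and watch for stops from insufficient dATP. A residual pause is possible, and the mass of the stalled product can show which base was added.

This qualitative procedure rests on limited experience with short synthetic DNA bearing one or two adducts. Other enzymes, pH values and longer substrates require a fresh titration. It has not been validated for PCR or genomic samples and is inappropriate where C-to-T conversion is the readout.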